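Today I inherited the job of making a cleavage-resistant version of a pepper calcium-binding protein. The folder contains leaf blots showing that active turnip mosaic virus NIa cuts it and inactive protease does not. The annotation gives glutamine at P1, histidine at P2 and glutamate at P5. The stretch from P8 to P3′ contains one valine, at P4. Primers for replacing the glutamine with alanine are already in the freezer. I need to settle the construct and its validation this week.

Bands like these appear when the protease finds an accessible stretch with residues that suit it, especially valine at P4, glutamine at P1 and something small at P1′. Taking away the glutamine usually stops that. The exception I remember involves another valine at P5. The new alanine can then apparently act as P1′ for a cut one residue earlier, and the sensible design has alanine at both P2 and P1. That account rests on slender evidence, but checking costs me only a few minutes.

I take the mutant from P8 to P3′ and imagine the cut in four neighboring places. I am looking for valine at P4 together with alanine, serine, glycine or threonine at P1′, regardless of P1. An asparagine at P6 or a basic P2 would add to my concern about any match.

One step upstream, my alanine does land at P1′, but P4 is the glutamate. Two steps upstream, P4 is the old P6. Going downstream, it is the old P3 and then the old P2. The region's sole valine occupies none of those positions, so nothing is flagged. I have no reason to alter the histidine, and I will use the primers we have.

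For validation, I will put a tag on each end of the wild type and the single mutant, since one piece might accumulate poorly. Both go into leaves with active protease and with the inactive control. I will express the two expected pieces separately so that I know where to look on the blot.

I will call the mutant resistant if it expresses well and neither tag shows protease-dependent fragments while the wild type is cleaved in the same experiment. An intact band by itself would leave partial cutting open. I can set up the mutagenesis tomorrow.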